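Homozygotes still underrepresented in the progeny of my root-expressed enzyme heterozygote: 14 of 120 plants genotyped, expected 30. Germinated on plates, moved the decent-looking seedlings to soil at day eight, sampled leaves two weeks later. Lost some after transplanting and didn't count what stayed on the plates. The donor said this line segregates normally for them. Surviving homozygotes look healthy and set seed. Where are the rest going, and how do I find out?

My best bet is that you're leaving them on the plates. Homozygotes with short roots or slow germination would fail your "decent-looking" test, and weak roots also make transplanting losses more likely. The shortfall is real (p < 0.001), but healthy survivors and the donor's normal ratios both fit an early disadvantage that plants outgrow.

Sow about 150 seeds from one confirmed heterozygote in numbered positions on vertical plates, with wild type alongside. Stratify for three days, score germination, photograph at day eight, then genotype every seedling, using the whole thing if it's tiny. Include known controls for all three genotypes.

If about a quarter are homozygous, the loss was in picking or transplanting, and the photographs will show which. Homozygotes clustered among the runts point to picking and give you a root phenotype. In future, transplant all sizes and keep them covered for a week.

If they're still scarce and many seeds failed to germinate, try longer stratification and the donor's medium, particularly their sucrose level. If nearly everything germinated, open siliques on the heterozygote to look for aborted seeds, and cross reciprocally to wild type, expecting 50% carriers if transmission is normal.

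Meanwhile, sow seed from your surviving homozygotes beside wild type of similar age. That could reveal the defect within ten days.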